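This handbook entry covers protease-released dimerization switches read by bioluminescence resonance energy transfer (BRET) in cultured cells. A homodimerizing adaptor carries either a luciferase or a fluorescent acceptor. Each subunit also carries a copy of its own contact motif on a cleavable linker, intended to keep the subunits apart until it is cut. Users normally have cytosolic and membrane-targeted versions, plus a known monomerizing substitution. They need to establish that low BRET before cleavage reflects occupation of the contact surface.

1. Use a flexible linker long enough for native docking, because the motif must reach its site in the correct orientation.
2. Build the always-open reference by scrambling the motif, with composition and linker unchanged and key contacts displaced. This choice matters most. A motif bearing the monomerizing substitution can keep the switch fully shut, since it is held at high local concentration against an unmutated surface.
3. Compare tail-free, native-motif and scrambled constructs at matched expression and donor-to-acceptor ratio, because both affect BRET.
4. Repeat that comparison for the membrane-targeted version and whenever conditions change. Stronger self-association does not guarantee that the tail is displaced, because changes that favor the partner may also favor its mimic.
5. Approve the switch when the native motif lowers BRET and the scramble matches the tail-free signal. Low BRET from a point-mutant tail may simply reflect residual binding.
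6. If the scramble lowers BRET, test another scramble and a linker-only construct to distinguish chance binding from effects of the fusion.

This practice is extrapolated from one enzyme, so run these checks for every new adaptor.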